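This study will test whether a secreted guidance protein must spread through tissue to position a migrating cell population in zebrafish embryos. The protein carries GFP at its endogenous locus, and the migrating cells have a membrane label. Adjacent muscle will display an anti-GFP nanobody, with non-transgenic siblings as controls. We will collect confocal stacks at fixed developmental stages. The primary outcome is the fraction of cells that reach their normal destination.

Positions will be interpreted only after capture is demonstrated. Nanobody trapping works for zebrafish FGF8a but can fail for other compatibly tagged ligands, including worm EGL-17, so normal migration alone would be uninformative.

We will first compare ligand fluorescence on muscle near the source with that in controls, after correcting for autofluorescence. If there is no accumulation, we will substitute the receptor isoform that binds our ligand, with a separately translated membrane marker, and repeat the check. We will inspect the muscle for abnormalities, since the receptor might signal or bind other ligands.

Depletion will be measured within target cell outlines in z-projections. Only correctly positioned cells will enter this analysis, because source distance affects uptake. Per-embryo values will be compared at matched stages by Mann–Whitney test.

We will allow for incomplete penetrance. A receptor sink misplaces roughly half of worm sex myoblasts, but the fraction here is unknown and will be estimated in a pilot. Normal migration despite partial depletion will not establish that dispersal is unnecessary, because little ligand may suffice.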